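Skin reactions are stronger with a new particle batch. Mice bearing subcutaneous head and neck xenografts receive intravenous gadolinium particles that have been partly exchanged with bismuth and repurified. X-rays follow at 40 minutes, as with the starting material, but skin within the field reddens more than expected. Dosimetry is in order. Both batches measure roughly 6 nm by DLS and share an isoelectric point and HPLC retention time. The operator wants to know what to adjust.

The usual first move is to repeat DLS and lower the dose. Neither reveals whether particles are still circulating during irradiation. Near the renal cutoff, a 1–2 nm increase invisible to routine tests may delay clearance considerably. This cause is not firmly established, so verify it.

Size both batches together using Taylor dispersion and ICP-MS, resolving fragments with summed Gaussians. Calculate D = r²t/(24σ²), then diameter as kT/(3πηD). The inputs are capillary radius r, mean elution time t, temporal variance σ², thermal energy kT and viscosity η.

Regardless of size, repeat biodistribution at treatment dose, with at least three mice per batch at 40 minutes, 1, 4 and 24 hours and 7 days. Measure both metals in blood, tumor, kidney, liver, spleen, skin and other irradiated tissues. Move irradiation to a time when blood and skin levels have subsided but tumor retention is strong.

Check metal ratios against the injectate, investigate raised liver uptake with enzymes and histology, and include equal-interval groups when comparing efficacy.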